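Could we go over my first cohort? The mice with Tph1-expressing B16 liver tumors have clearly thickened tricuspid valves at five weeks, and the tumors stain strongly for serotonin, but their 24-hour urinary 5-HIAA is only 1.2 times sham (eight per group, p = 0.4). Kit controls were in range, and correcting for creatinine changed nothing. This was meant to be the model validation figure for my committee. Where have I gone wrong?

You may just need a different marker. In these mice, urinary 5-HIAA can stay near sham while the valves thicken, possibly because mice also clear serotonin by glucuronidation. Measure serotonin itself in leftover urine by electrochemical HPLC or LC-MS, checking sensitivity on sham urine since levels are low. Compare log(serotonin/creatinine) between groups. The better marker varies between labs, so check that this separates yours. Staining shows content rather than release, so secretion still needs demonstrating.

The other candidates are collection losses and assay interference, which kit controls don't test. Creatinine corrects dilution but not degradation, so check whether urine was collected cold, dark and acidified. Spike and serially dilute leftover samples, and leave spiked fresh urine in a collector for 24 hours. Poor immediate recovery calls for LC-MS, while loss on standing means fixing the collection. Check timing too, as B16 burden rises late and earlier urine could miss it.

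Then measure serotonin in any frozen tumor and banked blood, and plot both urine markers against valve thickness and burden. Next cohort, include empty-vector B16 controls, since shams can't separate serotonin from other tumor effects. Take platelet-poor plasma and whole blood, comparing right ventricular with peripheral samples in separate mice, since puncture risks the valves. Peripheral levels can look normal because the lungs clear serotonin first. If right ventricular levels are flat too, test whether telotristat prevents the thickening.

For the committee, lead with the valves, scored blind, and tumor staining. Show both urine markers as individual points with confidence intervals. Flat 5-HIAA alone doesn't invalidate the model.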